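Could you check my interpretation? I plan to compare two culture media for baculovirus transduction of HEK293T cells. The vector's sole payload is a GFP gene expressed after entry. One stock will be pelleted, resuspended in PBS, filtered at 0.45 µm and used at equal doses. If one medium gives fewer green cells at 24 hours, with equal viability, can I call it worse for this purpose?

You have a separation step just before use, where a particle might lose weakly held contents and seem ineffective. Filtering concentrated baculovirus can indeed sharply reduce delivery of free protein carried under the envelope, probably by shearing that envelope, while leaving gene delivery nearly intact.

That matters when the readout depends on ready-made protein. Your cells make their GFP from delivered DNA, and stocks used only for DNA delivery tolerate filtration. Keep your filter and titre the finished stock as usual. A reproducible drop in green cells would show that the medium gives poorer transduction, as measured by expression, under your conditions.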